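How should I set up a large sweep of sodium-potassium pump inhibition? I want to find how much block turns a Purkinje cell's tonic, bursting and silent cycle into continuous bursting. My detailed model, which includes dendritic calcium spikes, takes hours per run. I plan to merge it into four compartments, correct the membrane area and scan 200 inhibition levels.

Secure the baseline first. Merging shortens excitable dendrites and can eliminate tonic firing before any pump block, making your threshold misleading. Neither area correction nor added load restores that distance.

Insert one thin compartment with dendritic channels between soma and tree, starting around 400 µm long and 3 µm wide. Tune its length at your axial resistivity, redoing the area correction, until every original phase appears. Lengthen it if bursting begins immediately, and try both directions if bursts disappear. Those dimensions are provisional, so confirm your threshold in the detailed model.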